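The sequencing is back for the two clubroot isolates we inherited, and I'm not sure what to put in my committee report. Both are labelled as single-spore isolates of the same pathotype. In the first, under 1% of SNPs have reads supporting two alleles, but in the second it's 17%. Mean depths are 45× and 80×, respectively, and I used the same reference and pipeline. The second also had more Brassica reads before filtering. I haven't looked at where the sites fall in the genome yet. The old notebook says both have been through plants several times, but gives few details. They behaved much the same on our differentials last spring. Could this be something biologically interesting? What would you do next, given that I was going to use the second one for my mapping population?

The second isolate is most likely a mixture, either from the start or through contamination during passage. Strains can share a pathotype, so your differentials wouldn't necessarily reveal it.

1. Remap against the pathogen and Brassica genomes together, mask repeats and downsample to 45×. If the signal disappears, it was an artefact.
2. Plot allele fractions and depth along the genome. Widespread sites at normal depth with similar fractions indicate mixed strains. Clusters at high depth suggest collapsed repeats or duplications, which could be interesting.
3. If it is mixed, test the oldest stock, then repurify from single rinsed, spore-packed cells from fresh canola galls, which infect more reliably than single spores and usually give nearly pure isolates. Resequence, accepting about 1% mixed SNPs or less.

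I'd use the first isolate for mapping, provided it distinguishes your parents. For the committee, write: "One isolate appears nearly pure; the other shows two alleles at 17% of SNPs, consistent with a mixture, and is being checked."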